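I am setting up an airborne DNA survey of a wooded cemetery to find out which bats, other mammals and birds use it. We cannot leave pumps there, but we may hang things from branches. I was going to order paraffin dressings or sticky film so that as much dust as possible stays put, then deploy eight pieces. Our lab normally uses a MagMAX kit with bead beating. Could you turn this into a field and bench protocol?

Order dry sterile cotton gauze and DNeasy Blood & Tissue instead. That joint choice matters most, because the dust you retain must also give DNA that amplifies cleanly. You might get roughly double the taxa that paraffin dressings would give, but expect much of the gain to disappear with another kit, especially a bead-beating one. Skip the film too. Adhesive plate seals tend to produce multiple off-target bands across kits and primers, even after inhibitor removal.

1. Wearing gloves, mount gauze squares about 7.5 cm wide on decontaminated steel rings. Set aside an unexposed square as a blank.
2. Hang about eighteen where both falling and windblown particles can reach them. Eight would probably miss many species, and even a dozen may leave the list incomplete.
3. Retrieve them after two days, bag them individually and store them at −20°C.
4. Extract each square whole to limit handling. Lyse for one hour with no bead beating. Elute twice with 50 µL, waiting five minutes before the first spin.
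5. Amplify with a mammal primer pair plus a human blocker, and separately with a general vertebrate pair. Each finds animals that the other misses. Include extraction and PCR blanks.
6. Begin at 40 cycles and adjust conditions until a gel shows clean bands of the expected size. Pool triplicate reactions and sequence them.
7. Count wild taxa per collector, keeping dogs, cats and farm animals apart. Neither domestic detections nor high DNA concentrations show that you are recovering wildlife well.
8. Plot cumulative taxa against collector number, and deploy more if the curve is still rising. A bat missing from the reads may still live there.

This advice rests on little field evidence. Collector area and mounting may explain some of cotton's lead, and interference by paraffin is only a suspected cause. To check it in your climate, hang equal-sized collectors together and allocate extraction methods randomly.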